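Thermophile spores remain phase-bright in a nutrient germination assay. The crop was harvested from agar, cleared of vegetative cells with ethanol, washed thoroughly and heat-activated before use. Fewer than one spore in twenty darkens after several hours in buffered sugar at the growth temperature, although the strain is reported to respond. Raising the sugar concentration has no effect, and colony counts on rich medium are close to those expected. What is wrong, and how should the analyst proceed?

Ethanol followed by heat is the first suspect. In Geobacillus and Parageobacillus, either alone can activate spores, but the sequence can almost abolish germination in sugar despite thorough washing, without necessarily killing them. Use only one, and confirm as below, since other thermophiles or milder heating may behave differently. Inadequate activation or a missing co-germinant could look the same.

- Split a fresh harvest, cleaning half with ethanol (50%, one hour, 25 °C, then four water washes) and half with cold water only.
- Test each half unheated and after 15 and 30 minutes at 100 °C. If the single treatments work and the combination fails, keep the better single treatment.
- If neither works, match the published buffer, pH and sporulation medium, and try adding 50 mM KCl or 1 mM L-alanine or L-valine.

Include buffer alone, additives without sugar, and rich broth as controls, scoring 200 spores each. If only broth works throughout, confirm the strain's identity and screen other germinants.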